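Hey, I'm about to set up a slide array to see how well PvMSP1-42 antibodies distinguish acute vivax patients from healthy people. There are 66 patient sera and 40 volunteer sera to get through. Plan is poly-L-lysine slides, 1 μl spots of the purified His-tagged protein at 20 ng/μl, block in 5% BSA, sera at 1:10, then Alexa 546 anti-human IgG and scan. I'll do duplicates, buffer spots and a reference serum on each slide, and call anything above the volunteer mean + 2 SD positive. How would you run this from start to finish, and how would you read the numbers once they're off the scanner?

Each spot receives 20 ng of antigen, which should be ample for fluorescent detection. One concern is antibody binding to the His tag. To create false discrimination, this would have to be strong and more common in patients. A short tag offers little target beside a highly immunogenic 42 kDa antigen, and volunteer sera encounter it too, so it is unlikely to matter. Background from 1:10 serum is more plausible, but buffer spots and a short pilot will reveal it and any scanner saturation.

Spot duplicates in separate wells, incubate in a humid chamber for about two hours, and block for an hour. Rinse, add sera for an hour, and wash three times in PBS-Tween. Add secondary antibody for an hour in darkness, wash again, rinse with water and spin dry. Mix patients and volunteers across slides, and scan in the green-excited channel at one nonsaturating setting.

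Subtract each serum's buffer signal from its median spot intensities, average the duplicates, and divide by that slide's corrected reference signal. Calculate the volunteer mean plus 2 SD, checking for strong skew. Sensitivity is positive patients divided by 66, and specificity is negative volunteers divided by 40. Report both with confidence intervals and a ROC curve.

The plan should work, with most patients clearly above the cutoff and roughly one or two volunteers crossing it. Specificity will be somewhat optimistic because those volunteers set the threshold. Early infections may be negative, and IgG persists, so positivity indicates exposure without proving current infection.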